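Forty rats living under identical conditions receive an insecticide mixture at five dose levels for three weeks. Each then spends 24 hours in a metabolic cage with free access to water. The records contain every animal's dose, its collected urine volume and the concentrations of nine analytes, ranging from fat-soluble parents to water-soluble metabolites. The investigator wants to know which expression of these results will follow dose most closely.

Amount is concentration times volume, so their logarithms add. For detected values, let c and v be log concentration and log volume minus their dose-group means. Write c = bv + e, where b is the regression slope and e is scatter uncorrelated with volume, including differences in absorption, metabolism and recovery.

The log amount residual is (b + 1)v + e. Therefore:

Var(c + v) − Var(c) = (1 + 2b)Var(v).

Conversion helps only when b is below −0.5, and it never touches e. Pure dilution gives b = −1. Flow independence, plausible for lipophilic compounds, gives zero, so conversion adds all the volume variance. Incomplete collection also pulls b toward zero.

Uniform housing and day-long sampling probably leave little dilution relative to e. Most of the panel can therefore worsen, while even polar metabolites gain mere hundredths of R², or lose.

Those sizes rest on thin evidence, so estimate b per analyte and bootstrap rats within groups for the paired R² difference. Check separately whether volume follows dose, which would alter the signal. Retain concentration unless amount convincingly wins.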